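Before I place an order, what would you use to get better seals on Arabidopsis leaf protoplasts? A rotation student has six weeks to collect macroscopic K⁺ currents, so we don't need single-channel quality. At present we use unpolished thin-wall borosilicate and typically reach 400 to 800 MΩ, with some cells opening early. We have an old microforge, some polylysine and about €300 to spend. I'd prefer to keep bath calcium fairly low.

I'd buy standard thick-wall borosilicate (1.5 mm outer, 0.86 mm inner, if that fits your holder) and use your microforge. Your seals are already close to adequate for large K⁺ currents.

1. Pull fresh pipettes and lightly polish them to about 5 to 8 MΩ.
2. Seal in 5 mM calcium, then perfuse down to your usual level. If calcium must stay low throughout, try adding 4 mM magnesium.
3. Approach at a 0 mV command with slight positive pressure, then use minimal suction to limit early opening.

Negative holding can kill cells that open before a gigaseal, so try leaving those at 0 mV while settling (up to ten minutes) and between pulses. Keep them when leak during test steps is stable and below about a tenth of the current.

Use polylysine (0.01%, rinsed well) on coverslips only if cells drift. If a week brings no improvement, spend the remainder on fresh enzymes, since residual wall prevents sealing.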